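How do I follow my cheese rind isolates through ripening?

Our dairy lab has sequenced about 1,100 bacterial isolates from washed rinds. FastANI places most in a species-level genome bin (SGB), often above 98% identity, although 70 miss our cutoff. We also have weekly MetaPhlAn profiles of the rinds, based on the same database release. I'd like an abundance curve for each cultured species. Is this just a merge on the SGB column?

The merge needs one check first. FastANI measures overall similarity, but MetaPhlAn detects marker genes, and even a 98% match cannot tell you which bin's markers a genome carries. A whole bin can be reported under another name, leaving a thriving rind organism with a flat curve or its neighbour's curve.

Draw random genomes from every bin, however convincing the match, and add all 70 failures. Three to five per bin is a reasonable start, though that number is untested. Simulate reads from each genome separately with ART, at tenfold coverage and your rind read length. Run them through MetaPhlAn with the original version, database and settings.

Now compare labels bin by bin. If they agree, leave them. If every tested member returns the same alternative, move the whole bin to it. If they split, profile all members and decide individually. The 70 take whichever dominant SGB MetaPhlAn gives them, and any still unassigned drop out.

Merge on the printed identifiers, keeping group suffixes. An isolate undetectable from its own reads has unknown abundance. There is no established mismatch rate to assume for cheese, so count yours.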